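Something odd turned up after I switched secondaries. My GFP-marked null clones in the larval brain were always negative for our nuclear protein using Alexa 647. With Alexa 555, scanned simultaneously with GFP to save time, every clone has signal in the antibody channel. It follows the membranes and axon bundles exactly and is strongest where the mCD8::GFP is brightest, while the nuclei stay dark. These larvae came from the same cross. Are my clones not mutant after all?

Your clones are almost certainly still mutant, and the new signal is GFP bleeding into the 555 channel. GFP's emission tail reaches that detection window but hardly touches the far red, which explains why the signal copies mCD8::GFP and appeared when you switched. The dark nuclei are what you expect from a null, provided neighbouring nuclei stain.

To confirm it, image the same slide with the 488 laser off and the 555 settings unchanged. If the membrane signal vanishes, make these changes:

- Scan sequentially, with only the appropriate laser on for each channel. Switching between lines keeps this reasonably quick.
- Start the red detection window at about 575 to 580 nm, and reduce the 488 power.
- Check the settings on a brain with GFP clones but no red secondary, which should show no clone signal in that channel.

If the signal persists with the 488 off and you use an anti-GFP antibody, the new secondary may be recognising that primary, especially with a mouse and rat pair. Test this by omitting the nuclear protein's primary, and switch to a highly cross-adsorbed secondary if the membranes still stain.

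With simple bleed-through, your existing slides only need reimaging. For routine simultaneous scanning, go back to Alexa 647.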